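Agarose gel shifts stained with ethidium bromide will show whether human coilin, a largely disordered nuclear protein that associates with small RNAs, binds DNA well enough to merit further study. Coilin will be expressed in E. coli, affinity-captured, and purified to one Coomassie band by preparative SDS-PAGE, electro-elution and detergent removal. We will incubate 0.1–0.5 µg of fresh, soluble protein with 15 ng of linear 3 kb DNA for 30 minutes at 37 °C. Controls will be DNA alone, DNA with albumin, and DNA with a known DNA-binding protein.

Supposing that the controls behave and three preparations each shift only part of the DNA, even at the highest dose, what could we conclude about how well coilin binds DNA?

At about 63 kDa, 0.5 µg of coilin is 8 pmol, while 15 ng of 3 kb DNA is about 8 fmol. A partial shift at a thousand proteins per DNA molecule looks like feeble binding, but only if most of that protein is available to bind.

Denaturation is my first doubt. A largely disordered protein has little structure to recover, however, and these preparations are fresh and soluble. Some misfolding or residual SDS is possible, though neither would be my leading explanation. Ethidium and electrophoresis can also loosen complexes, but the positive control argues against a general failure of the assay.

What the single band leaves unseen worries me more, because Coomassie does not report nucleic acid. An RNA-associating protein meets abundant RNA in E. coli and can carry it through affinity capture. SDS-PAGE should separate much of it, but RNA also runs towards the anode, so fragments in the excised slice would be electro-eluted and could rebind once detergent is removed. Just 3% contamination by mass in 0.5 µg equals the entire DNA input. At 10%, there would be 50 ng, or about 150 pmol of nucleotides. That is roughly twenty nucleotides per coilin molecule, enough to cover a basic binding patch on every one.

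Raising the dose would add competitor in proportion, so the shift could remain incomplete throughout the titration. Three preparations made the same way would share the problem, and neither albumin nor the known binder would reveal what is in the coilin sample.

We could therefore conclude that the preparations have some DNA-binding activity, but not that coilin binds weakly or is unworthy of further study. I am confident of that limit, although masking by bacterial RNA remains a plausible risk rather than a certainty. Before judging, I would run coilin alone on a gel with a sensitive nucleic acid stain, and repeat the titration with RNase-treated and mock-treated protein, removing the enzyme first because it can itself shift DNA.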